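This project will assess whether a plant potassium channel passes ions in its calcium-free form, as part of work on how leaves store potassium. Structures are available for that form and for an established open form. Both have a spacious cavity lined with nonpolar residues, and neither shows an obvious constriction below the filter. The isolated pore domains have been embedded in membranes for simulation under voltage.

Truncated pores are commonly simulated with the backbone restrained, but this can make a closed channel conduct by blocking the slight helix movement that dries its cavity. We will therefore restrain both structures only during 50 ns of equilibration, then release them fully for at least 200 ns at zero voltage, until hydration and geometry plateau. Five unrestrained 1 µs replicas per structure will follow at 300 mV in 1 M KCl. We will classify the relaxed calcium-free pore as non-conducting only if hydration and current both lie well below those of the open form.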